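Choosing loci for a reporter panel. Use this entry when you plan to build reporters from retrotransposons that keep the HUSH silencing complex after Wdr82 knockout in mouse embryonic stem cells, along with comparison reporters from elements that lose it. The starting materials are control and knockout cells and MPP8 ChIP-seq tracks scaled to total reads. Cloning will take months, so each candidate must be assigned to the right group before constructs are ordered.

1. Profile TASOR alongside MPP8 in both lines before choosing anything. TASOR defines HUSH, whereas MPP8 is a shared subunit. In mouse embryonic stem cells lacking WDR82, scaled MPP8 signal rises at HUSH-bound IAPEz elements while TASOR falls. Ranking by MPP8 would put elements that are losing HUSH into the group meant to keep it.
2. Tag endogenous TASOR for the pulldown, because its antibodies are problematic.
3. Draw candidates from sites carrying both subunits in control cells. This excludes MPP8-only sites, although it cannot rescue an MPP8 ranking, since the misleading IAPEz elements are real targets.
4. List LINE-1 and long terminal repeat (LTR) elements separately, because pooling can cancel opposing changes. At HUSH-bound LINE-1s, both subunits fall after WDR82 loss.
5. Record any MPP8 increase as relative unless you have calibration such as a spike-in. Losses elsewhere can inflate a site's share of reads.
6. Assign candidates by their TASOR change. Until those data arrive, leave LTRs and TRIM28-bound sites unassigned and hold their cloning orders.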